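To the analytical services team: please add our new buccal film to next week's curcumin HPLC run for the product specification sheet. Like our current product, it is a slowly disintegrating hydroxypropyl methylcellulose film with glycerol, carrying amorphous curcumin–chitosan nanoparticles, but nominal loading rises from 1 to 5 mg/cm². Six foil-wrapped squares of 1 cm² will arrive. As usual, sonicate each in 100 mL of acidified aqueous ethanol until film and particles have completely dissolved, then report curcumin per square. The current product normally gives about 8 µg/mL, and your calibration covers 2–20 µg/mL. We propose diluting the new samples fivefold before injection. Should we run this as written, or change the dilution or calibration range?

Each of your new squares nominally contains 5 mg of curcumin, giving 50 µg/mL in 100 mL and 10 µg/mL after fivefold dilution. Your current product gives about 8 µg/mL against a nominal 10, so the same proportion would put the new injections near 8 µg/mL. Both figures sit comfortably within our calibration, which would cover 1 to 10 mg per square.

The curcumin arrives protected from light by foil and held within particles inside the film. Slow disintegration and the higher loading could delay its release, but your extraction ends at complete dissolution, so any delay simply lengthens sonication. The acid dissolves chitosan, while the aqueous ethanol accommodates the film polymer, glycerol and curcumin. Because the entire square goes into the flask, no residue or rinse is discarded with drug in it.

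Once released, the curcumin has to stay dissolved at five times the usual concentration. In water, amorphous curcumin could supersaturate and then crystallise, but ethanol raises its solubility greatly, and 50 µg/mL is modest for an ethanolic extraction solvent. For the same reason, your usual 8 µg/mL is unlikely to represent a solubility ceiling. Acid also suppresses the rapid degradation that curcumin undergoes at neutral or alkaline pH, so waiting for injection poses no new problem.

Routine dilution in the same solvent then returns the curcumin to its familiar concentration. Even if the chitosan has increased in proportion, the column receives about as much as it does now, with less of the film base. The calculation only needs the ordinary dilution factor, so that 8 µg/mL injected corresponds to 4 mg per square. Since you want total content, how slowly the film releases in the mouth has no bearing on this number.

Please send the six squares, and we will run them as written, with the fivefold dilution and existing 2–20 µg/mL calibration. We are confident that both suit the new loading.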